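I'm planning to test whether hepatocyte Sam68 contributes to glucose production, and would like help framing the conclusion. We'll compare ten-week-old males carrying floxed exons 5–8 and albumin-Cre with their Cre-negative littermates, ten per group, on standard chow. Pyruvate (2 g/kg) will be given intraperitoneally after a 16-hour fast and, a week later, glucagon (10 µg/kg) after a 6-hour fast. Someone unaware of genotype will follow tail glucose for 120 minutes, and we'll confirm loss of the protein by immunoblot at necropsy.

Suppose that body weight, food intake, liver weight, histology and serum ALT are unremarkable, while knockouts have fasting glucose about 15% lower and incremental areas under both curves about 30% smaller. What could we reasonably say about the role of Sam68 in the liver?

The two challenges probe overlapping parts of hepatic glucose output. After 16 hours of fasting, glycogen is largely depleted and the response to pyruvate mainly reflects gluconeogenesis. After six hours, glucagon mobilises the remaining glycogen and stimulates gluconeogenesis. Incremental areas already allow for the lower starting glucose.

One alternative is faster glucose disposal, since blood glucose reflects removal as well as production. To explain everything, a deletion confined to the liver would have to increase clearance substantially in both fasting states. Altered insulin sensitivity could contribute, but reduced hepatic output explains all three findings more directly.

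Another possibility is a generally compromised liver, from either the deletion or Cre. Damage sufficient to cut both responses by 30% would be unlikely to leave liver weight, histology and ALT normal, and albumin-Cre alone is ordinarily metabolically quiet. Normal weight and food intake likewise argue against undernutrition.

With protein loss confirmed, it is reasonable to conclude that hepatocyte Sam68 helps maintain fasting glucose and is needed for full glycaemic responses to pyruvate and glucagon in chow-fed male mice, most likely by promoting hepatic glucose production, including gluconeogenesis. The 30% figure should be reported as a reduction in glucose excursion. Tracer measurements or glucose output from isolated hepatocytes would extend the finding by quantifying production itself.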